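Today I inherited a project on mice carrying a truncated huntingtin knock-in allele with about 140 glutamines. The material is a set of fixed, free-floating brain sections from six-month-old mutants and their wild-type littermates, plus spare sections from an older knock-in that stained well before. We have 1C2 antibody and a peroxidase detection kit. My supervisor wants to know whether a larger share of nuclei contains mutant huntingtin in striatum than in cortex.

Is there any reason to avoid 1C2? It can miss exon 1-sized huntingtin on direct western blots at endogenous levels. For that job I would choose mEM48 and nitrocellulose, with a repeat-matched exon 1 control to locate the band. But my material is fixed sections, where 1C2 does stain nuclear huntingtin. Nothing is being run through a gel or transferred, so I will follow our usual staining procedure.

1. I will select sections at matching anatomical levels and have someone code them. The batch will include wild type, the known positive and a section without primary antibody.
2. I will perform our standard formic acid retrieval and wash thoroughly.
3. I will quench endogenous peroxidase and block, including a mouse-on-mouse reagent because 1C2 is a mouse antibody.
4. I will incubate with 1C2 overnight at 4 °C, using our established dilution.
5. After washing, I will apply the secondary and peroxidase reagents, then develop every section in DAB for the same time.
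6. I will mount, counterstain lightly, dehydrate and coverslip.
7. I will image systematically sampled fields under identical settings and divide positive nuclei by total nuclei in each region. The comparison will be paired within each animal, with the mouse as the replicate.

Experience with these antibodies differs among laboratories, so I will check the controls before counting. The known positive should show clear nuclear staining, while wild type and the section without primary should lack it. If background is high, I will adjust blocking and dilution and repeat the batch.

Provided those controls behave, I can report the regional difference as a difference in nuclear mutant huntingtin staining. The antibody we already own suits the question.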